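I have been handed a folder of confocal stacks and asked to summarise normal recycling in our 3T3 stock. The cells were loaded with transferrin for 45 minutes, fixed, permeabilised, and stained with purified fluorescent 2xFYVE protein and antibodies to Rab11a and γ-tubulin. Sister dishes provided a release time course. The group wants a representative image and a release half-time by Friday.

Seeing 2xFYVE makes me check when it met the cells. When it is expressed in living cells, it can sequester PI3P and disperse the pericentriolar Rab11a compartment, much like a Vps34 inhibitor. In that situation, neither ordinary release kinetics nor a dim probe signal would reassure me.

Here, the purified protein went on after fixation. All the trafficking had finished before any probe was present, so it could not have rerouted transferrin or moved Rab11a. The sister dishes also released their transferrin without any probe inside them. I can treat this as ordinary baseline data, with no need for an expression series or an inhibitor comparison.

I will subtract background from the release measurements, normalise them to the start of the chase, and estimate when half the signal has gone. For the image, I will look through the full stacks, including beneath the nucleus, and choose a cell with typical Rab11a and transferrin distributions. The legend will state that 2xFYVE was applied after fixation.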